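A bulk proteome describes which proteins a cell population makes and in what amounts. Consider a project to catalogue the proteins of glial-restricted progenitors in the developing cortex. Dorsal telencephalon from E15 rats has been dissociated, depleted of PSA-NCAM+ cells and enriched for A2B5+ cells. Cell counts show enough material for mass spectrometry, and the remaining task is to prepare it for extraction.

Culture the sorted cells for about seven days before extracting protein. Roughly four-fifths are postmitotic neurons with the same surface phenotype, so stricter sorting cannot remove them. Grow the cells on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, passaging twice and discarding unattached cells. Neurons adhere weakly and survive poorly under these conditions, leaving the progenitors. Because the supporting evidence is limited, confirm that a sister culture lacks βIII-tubulin staining. Describe the resulting proteome as that of culture-expanded cells, since it may differ from the proteome in the embryo.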